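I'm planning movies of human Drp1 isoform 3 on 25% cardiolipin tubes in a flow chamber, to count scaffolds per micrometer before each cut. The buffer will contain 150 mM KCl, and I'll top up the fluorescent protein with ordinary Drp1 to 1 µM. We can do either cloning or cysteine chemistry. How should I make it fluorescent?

Think first about the topping up. Whenever a reporter shares a reaction with its unmodified counterpart, the counterpart can cover for whatever the reporter has lost. You could get convincing cuts from ordinary Drp1 while scaffolds containing little probe escaped detection, making your count too low.

Choose by how each probe performs by itself. Findings vary between labs, so check even the favorites. Alexa 488 maleimide can wipe out lipid-stimulated GTPase activity, while BODIPY-FL iodoacetamide can spare it but may cause aggregation. GFP costs activity at either terminus, and the better end is disputed. I'd start with C-terminal mEGFP, watching its solubility.

Follow phosphate release by malachite green, using 1 µM probe and 1 mM GTP at 37 °C, with and without 100 µM lipid as 25:75 cardiolipin:DOPC liposomes. Compare with wild type, and drop any probe that lipid fails to accelerate. Then confirm that the probe alone stays on tubes washed after ten minutes. If both tests pass, use 0.5 µM each of fusion and ordinary Drp1.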